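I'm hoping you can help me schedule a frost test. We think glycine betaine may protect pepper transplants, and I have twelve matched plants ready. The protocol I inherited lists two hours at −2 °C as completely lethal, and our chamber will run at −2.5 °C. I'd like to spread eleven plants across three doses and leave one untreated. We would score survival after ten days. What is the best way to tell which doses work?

A figure like yours often originates when someone chills a plant or two at each temperature and records where they died. That hardly constrains survival. After n comparable plants all die, its one-sided 95% upper bound is 1 − 0.05^(1/n), or 78% for two. Your slightly colder chamber might spare half the peppers with no help at all.

Unless you can verify the baseline with untreated runs there, assume some controls will live. Use one dose, draw lots for six treated and six untreated plants, and freeze them together.

Analyze the counts with Fisher's exact test. Even if all six treated plants lived, three surviving controls would give a one-sided p-value of 0.09, which you should report as inconclusive.

For a firmer answer, grow 16p(1 − p)/d² + 2/d plants per group, taking p as mean survival and d as the improvement. For 90% against 40%, about nineteen each provides 80% power at two-sided 5% significance.

Plan to score internal stem browning in both groups too, because leafy survivors can be injured.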